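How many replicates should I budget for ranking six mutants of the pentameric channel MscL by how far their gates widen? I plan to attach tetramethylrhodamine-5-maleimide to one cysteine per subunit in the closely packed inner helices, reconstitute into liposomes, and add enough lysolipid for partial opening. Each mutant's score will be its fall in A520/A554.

Before counting replicates, notice that your score needs two probes to lie face to face inside a structure that is loosening. Such pairing depends on room to turn as well as nearness, and extra room can outweigh extra distance.

Short-tethered rhodamine can stack more when a channel opens, probably for that reason. This is known for only one other protein, but if your helices restrain the dye similarly, the ranking could invert, however often you repeat it.

Spend the first samples on wild type in known closed and open states, labeled at 0.05 and 0.5 dye per subunit. Measure anisotropy, correcting for liposome scatter. Dye-to-dye transfer (homo-FRET) depolarizes the heavy sample, and widening should lessen that effect. Check that the sparse sample and mean lifetimes hold steady. Then base your replicate number on the anisotropy variation between preparations, compare mutants at matched labeling, and use the dimer band only to mark calibrated states.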